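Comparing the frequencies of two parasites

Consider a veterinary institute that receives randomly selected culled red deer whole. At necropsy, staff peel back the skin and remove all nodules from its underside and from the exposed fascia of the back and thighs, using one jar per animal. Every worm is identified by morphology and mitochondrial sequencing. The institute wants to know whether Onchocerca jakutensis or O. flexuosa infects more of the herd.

Most people would begin by dividing the deer positive for each species by the deer examined, and here that is correct. The calculation misleads when only hides are searched, because O. jakutensis nodules lift off with the skin while O. flexuosa nodules usually stay in the back-muscle fascia. These jars hold material from both surfaces, so both species had the opportunity to be found. Calculate the two prevalences with binomial confidence intervals and compare them. If a formal test is wanted, use McNemar's test, since the same animals supply both figures.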